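## Menadione, arsenite and peroxide are not interchangeable for inducing tRNA cleavage

In human U2OS cells treated for 2 hours, 100 µM menadione produces more tRNA halves than 500 µM sodium arsenite, while 1 mM hydrogen peroxide produces few or none. The antioxidant N-acetylcysteine (NAC), at 5 mM, abolishes the halves induced by menadione but does not reduce those induced by arsenite. Results differ between labs, however, so check this pattern in your own cells.

Treating these agents as interchangeable oxidative stressors can leave you with almost no signal from peroxide, or crediting oxidation for arsenite-induced cleavage that is likely independent of it.

## What starts cleavage and what raises yield

Cleavage starts when RNases such as angiogenin are freed from their inhibitor, RNH1. Under these conditions, peroxide alone does not efficiently free them, although it does increase halves in U2OS cells lacking RNH1. Menadione and arsenite both reduce RNH1 binding to overexpressed angiogenin, and NAC restores binding only for menadione.

Oxidation is the likely explanation for menadione's effect, but NAC sensitivity does not prove it. Menadione could instead attach directly to cysteines in RNH1, with NAC protecting cells by reacting with the drug.

Adding menadione or peroxide to arsenite raises the yield of halves, likely by inhibiting the RNA ligase RTCB. However, menadione alone yields as much as its combination, and peroxide plus arsenite produces extra bands besides the usual halves.

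## Start with menadione and check it

By default, use 100 µM menadione for 2 hours to obtain NAC-sensitive cleavage in U2OS cells. Menadione plus 5 mM NAC is a workable control. In other cell lines, treat these conditions as an unproven starting point.

To check, compare vehicle and the three stressors at the doses above, with and without NAC, and include menadione plus a non-thiol antioxidant. Avoid ascorbate, which generates peroxide with menadione. Record viability and probe a northern blot for 5′ tRNA-Gly-GCC halves.

If the pattern differs or the cells die, adjust dose and time and choose the stressor from your own results. If the pattern holds in viable cells, use menadione, and call its cleavage oxidation-driven only if the non-thiol antioxidant also blocks it.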